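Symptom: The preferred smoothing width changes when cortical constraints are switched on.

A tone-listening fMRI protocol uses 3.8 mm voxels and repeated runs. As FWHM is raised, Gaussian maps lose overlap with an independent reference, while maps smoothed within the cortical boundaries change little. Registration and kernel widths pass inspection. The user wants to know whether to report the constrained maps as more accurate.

Cause: Cutting a coarse grid at cortical surfaces leaves voxels with few neighbors. The same FWHM then averages fewer values, which alone can preserve overlap.

Fix: Filter repeated draws of unit-variance white noise through each subject's pipelines. Take the gray matter median of 1/variance, and lower the Gaussian width until it equals the constrained value. Confirm this approximate match on real residuals. Recompute overlap for both filters and for unsmoothed data.

Interpretation: If the gap closes, lighter smoothing suffices to explain it. If it persists, anatomy probably helps. If neither exceeds unsmoothed overlap, report less degradation.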